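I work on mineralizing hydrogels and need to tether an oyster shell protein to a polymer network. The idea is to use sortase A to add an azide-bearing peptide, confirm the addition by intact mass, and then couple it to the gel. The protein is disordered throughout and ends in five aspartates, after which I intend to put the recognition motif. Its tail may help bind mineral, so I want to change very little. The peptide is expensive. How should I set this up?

The most useful change comes at the cloning stage: put a single glycine between the last aspartate and the motif. Direct attachment looks safe in a disordered protein, yet an adjoining acidic cluster can hold back ligation and leave much of your material without an azide. One glycine preserves every native residue. Include the standard glycine after the motif too.

Budget several hours at room temperature. If the protein proves too fragile for that, use a ten-residue glycine-serine spacer, which can bring the wait down to around half an hour.

Start small, with 50 µM protein, 10 µM heptamutant sortase and the peptide concentration you can afford at scale. My estimates assume about 10 mM partner, so yours may react more slowly or less fully. They also may not transfer to every protein.

Measure intact mass every half hour for four hours. Calculate product/(product + substrate + hydrolyzed protein) from peak areas, including each species' adducts, and harvest at the plateau. Before making gels, confirm that the conjugate binds mineral as the native protein does.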